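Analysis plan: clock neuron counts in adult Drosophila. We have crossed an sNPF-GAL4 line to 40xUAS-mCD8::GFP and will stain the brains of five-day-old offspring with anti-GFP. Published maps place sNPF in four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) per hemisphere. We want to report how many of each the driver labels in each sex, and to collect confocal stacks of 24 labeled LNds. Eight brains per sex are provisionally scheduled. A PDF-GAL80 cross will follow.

Expected yield. The peptide map is only an optimistic scenario, because a driver may reproduce just part of a gene's regulation. sNPF-GAL4 rarely labels these clock neurons detectably, even with this strong, antibody-stained reporter. We will assume about zero in females and under 0.5 of each class per hemisphere in males. The evidence is thin, concerns one line, and establishes neither a sex difference nor complete absence, so we will check our own stock first.

1. We will pilot each sex separately, fixing entrained flies around ZT20, twenty hours after lights-on.

2. We will identify clock neurons by Timeless and PDF staining, then score GFP within them. Mushroom body labeling will confirm that the cross and stain worked.

3. We will calculate the number of brains as k/(2rf), where k is the number of positive cells wanted, r is positives per hemisphere in the pilot, and f is the fraction of hemispheres that are countable. If r is 0.2 and f is 0.75, finding 24 LNds takes 80 brains, ten times the provisional allocation.

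4. If r is near zero, we will change drivers and pilot the replacement, or limit our aim to bounding the frequency. With no positives in n brains, the 95% upper limit on the fraction of brains with labeling is 1 − 0.05^(1/n), about 31% for eight.

5. We will validate PDF-GAL80 against PDF-GAL4. Missing signal cannot demonstrate repression in cells that were seldom labeled to begin with.

6. We will report animals, hemispheres, identified cells and positive cells for each sex and class. We will not interpret undetectable GFP as proof that a cell lacks sNPF or could not express a functional amount of an effector.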